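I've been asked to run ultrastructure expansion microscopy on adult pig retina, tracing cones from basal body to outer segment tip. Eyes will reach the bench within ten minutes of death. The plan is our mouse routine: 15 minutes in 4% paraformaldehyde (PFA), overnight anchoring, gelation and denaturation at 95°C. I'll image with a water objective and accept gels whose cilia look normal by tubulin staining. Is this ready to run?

Decay after death is the obvious worry with pig eyes, but ten minutes leaves little time for it.

What bothers me more is that a short stabilising step is moving to new material, and its success will be judged on the toughest component. A treatment sufficient for a sturdy framework can leave delicate parts too weak for later handling. Inspecting the framework then passes a specimen that has failed elsewhere.

My framework is the cilium, and my delicate part is the outer segment. In dog retina, 15 minutes of fixation leaves outer segments broken and unevenly swollen beside normal cilia, probably because their membrane stacks aren't held firmly enough. For pig this is only a suspicion, but if it holds, I'd approve every gel and trace distorted cones.

So I need a pilot. In dogs, fixing the eyecup for 3 hours in 4% PFA and then 24 hours in 2% preserves outer segments better, without detectably reducing expansion or moving ciliary proteins. I'll give one eye that schedule and its partner 15 minutes, denaturing both for 90 minutes at 95°C. I'll stain rhodopsin and cone arrestin, compare with unexpanded sections, and check for roughly fourfold expansion. The schedule that keeps pig outer segments intact while expanding properly is the one I'll use.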